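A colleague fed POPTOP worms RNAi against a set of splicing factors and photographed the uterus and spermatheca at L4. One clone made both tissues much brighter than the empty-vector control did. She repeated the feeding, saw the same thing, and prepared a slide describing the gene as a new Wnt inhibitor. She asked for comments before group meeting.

The usual reading is that a brighter knockdown has lost an inhibitor, but that would misclassify LIT-1. This activator drives POP-1 out of nuclei, yet losing it brightens L4 gonadal POPTOP two- to threefold. Here the multicopy array can rise with nuclear POP-1 instead of being repressed.

For now, the slide should say "knockdown raises the reporter." Labs have had mixed results, so she should check her own strain with sys-1 RNAi, expecting roughly tenfold dimming, and a temperature-sensitive lit-1 mutant shifted for the final day, expecting brightening.

Most importantly, she should image GFP::POP-1 and LIT-1::GFP in the uterus and spermatheca, then count seam cells, normally 16 per side. For the counts she should treat mothers, weakening the RNAi if the gene is essential, because feeding from hatching can miss the defect.

Excess nuclear POP-1 with fewer seam cells would suggest that her gene restrains POP-1 and may actually promote signaling, although seam evidence bears only indirectly on the gonad. Without agreement between localization and fate, the gene stays unclassified.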